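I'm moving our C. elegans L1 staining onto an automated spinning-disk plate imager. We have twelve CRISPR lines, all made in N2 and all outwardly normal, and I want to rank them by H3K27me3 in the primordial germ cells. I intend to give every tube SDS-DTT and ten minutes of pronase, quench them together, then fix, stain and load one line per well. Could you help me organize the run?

Organize it around stopping each tube separately. Normal-looking lines may need 7 minutes of pronase or 15–30, and genotype won't tell you which. With a shared quench, your imager could end up ranking antibody access.

1. Pilot every line, and stagger the real digestions so that you can watch each one.
2. Match the pellets, using about 5 µL each. Give them exactly 2 minutes of SDS-DTT, dilute, and wash five times in egg buffer.
3. Add 100 µL of 15 mg/mL pronase E at room temperature, with a few passes through a 25-gauge needle each minute.
4. Check 1–2 µL under a dissecting microscope every few minutes. When fragments and single cells start increasing, quench that tube with 900 µL serum-containing L-15. Waiting longer risks separating germ cells from their neighbors.
5. Log the time, wash twice and fix. You can then stain the lines together.

Confirm somatic staining before ranking any well. If a line stays intact through 30 minutes and doesn't stain, mark it as a failed preparation.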